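A neural network can be used to estimate how much of each dye a mixture contains. Trained on sums of pure-dye measurements, it may pass tests on further sums yet misjudge real mixtures, probably because it leans on tiny spectral differences that they don't reproduce. The general point is that a check inherits any weakness it shares with the thing checked.

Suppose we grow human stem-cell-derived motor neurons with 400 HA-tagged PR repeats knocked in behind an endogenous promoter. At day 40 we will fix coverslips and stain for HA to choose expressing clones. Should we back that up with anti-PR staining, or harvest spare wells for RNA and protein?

The second stain resembles that second batch of sums, since it repeats an assumption: fixed cells offer enough reachable epitope. If they don't, good clones get rejected twice over.

In knock-in mice, long polyPR can escape both stains while identically tagged polyGR is plain to see, and the nuclear staining of short, overexpressed polyPR is no guide. For cultured neurons this is only a suspicion, so harvest the wells. Measure transcript with primers in an upstream exon junction and the tag. Run a polyPR sandwich immunoassay on lysate denatured with 2% SDS, against unedited cells. Keep clones that are positive there, whatever their coverslips show.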